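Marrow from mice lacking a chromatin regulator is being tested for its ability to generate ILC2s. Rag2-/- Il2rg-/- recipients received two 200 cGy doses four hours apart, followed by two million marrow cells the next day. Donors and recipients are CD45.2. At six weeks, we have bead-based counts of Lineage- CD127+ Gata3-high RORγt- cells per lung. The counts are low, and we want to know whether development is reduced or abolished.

Start from what can enter the gate. The measured count is N = M + U + H, where M represents mature donor ILC2s, U represents donor cells missing maturity markers, and H represents immature host cells, which this strain's lungs can retain.

All three are CD45.2, so a positive N is compatible with M = U = 0. The smaller N is, the more easily H explains it.

Nor can H be looked up. Its description rests on flow cytometry of unirradiated lungs, and some labs detect none. We must measure it in our own untransplanted, equally irradiated hosts.

Because the host cells lack ST2 and CD25, demanding both removes H along with U. The new count is S = M + b, where b is stray background. Untransplanted mice supply b, giving:

M ≈ S(recipient) − mean S(untransplanted).

We trust this estimate when b is near zero, wild-type marrow gives a substantial S, and B or T cells confirm engraftment. An S clearly beyond the untransplanted range indicates donor ILC2 production. Otherwise, any remaining Gata3-high cells are inconclusive, since separating U from H requires genotyping or a donor label.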